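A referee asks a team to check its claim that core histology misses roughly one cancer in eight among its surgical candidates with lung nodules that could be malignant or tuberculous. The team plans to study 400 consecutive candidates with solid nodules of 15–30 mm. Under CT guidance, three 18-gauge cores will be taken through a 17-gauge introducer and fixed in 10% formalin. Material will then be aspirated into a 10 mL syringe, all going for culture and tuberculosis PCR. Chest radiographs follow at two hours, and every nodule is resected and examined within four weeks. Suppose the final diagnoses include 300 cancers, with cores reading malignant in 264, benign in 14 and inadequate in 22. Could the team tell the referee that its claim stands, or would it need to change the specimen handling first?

The proposed counts give 14 benign and 22 inadequate readings, so the cores fail to identify 36 of 300 cancers. That is 12%, close to one in eight. What matters is whether the handling could have manufactured those misses.

The tissue meets the cutting needle first, before suction has disrupted the nodule, and then goes into formalin, which is what histology needs. Nothing is taken from the cores for microbiology. Bleeding or a small pneumothorax could displace the nodule between passes, but that is part of ordinary core biopsy and belongs in its miss rate.

Tumour cells loosened by the cores could then be drawn into the syringe and sent for culture, where nobody would look for them. Cytology might therefore rescue some diagnoses. That would matter if the claim concerned everything the puncture could yield, but it concerns core histology, and examining the aspirate would not change what the cores showed. Formalin would kill any mycobacteria in the cores, but the culture material is collected separately, and the cancer count does not depend on it.

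Could missed cancers escape the denominator? They easily could if a benign core spared someone surgery, but these candidates are consecutive and every nodule is resected. Four weeks is also too short for a new cancer to be a credible explanation of a disagreement.

That leaves the inadequate cores. They are failures to detect a cancer that was present, so they fairly count as misses, although only 4.7% of cancers were actually called benign.

On those results, I am confident the team could tell the referee that its claim stands, with no change in specimen handling. The reply should be that cores missed 12% of cancers in these surgical candidates, with a 95% confidence interval of about 9 to 16%, comprising 14 benign and 22 inadequate readings.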